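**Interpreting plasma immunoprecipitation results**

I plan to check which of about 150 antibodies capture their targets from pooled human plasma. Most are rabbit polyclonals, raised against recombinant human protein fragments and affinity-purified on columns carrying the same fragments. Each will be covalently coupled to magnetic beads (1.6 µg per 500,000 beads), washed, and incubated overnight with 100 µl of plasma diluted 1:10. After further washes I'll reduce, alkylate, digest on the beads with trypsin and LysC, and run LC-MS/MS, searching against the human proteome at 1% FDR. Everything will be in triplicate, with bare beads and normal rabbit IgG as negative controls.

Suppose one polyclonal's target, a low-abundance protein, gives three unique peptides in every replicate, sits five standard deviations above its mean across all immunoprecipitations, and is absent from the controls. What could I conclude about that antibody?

Let's follow everything that reaches the digest. The beads and IgG adsorb plasma proteins, but our controls and the other immunoprecipitations show that background, and this target isn't in it. Trypsin also digests the antibody, which mostly adds rabbit peptides and is unlikely to mimic three unique target peptides.

Now we go back to the purification column. It carried a recombinant piece of the very human protein we're looking for. A little can leach during elution and leave bound to the antibody. Coupling can then fix it to the beads, and washing needn't remove it. Once digested, it gives peptides identical to the endogenous ones.

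Would there be enough? Our 1.6 µg of IgG is about 10 pmol, so one fragment per thousand antibodies would supply roughly 10 fmol. We add only 10 µl of actual plasma, and a 50 kDa target at an illustrative 10 ng/ml supplies 2 fmol even with perfect capture. We don't know how much leached, but a trace could match or exceed the real target. It would also appear in every replicate, stand far above the other antibodies, and be absent from bare beads and normal IgG, exactly as you describe.

So we can conclude that target sequence is specifically associated with this antibody preparation, but not yet that the antibody captures it from plasma. We should first map the three peptides onto the immunogen. Confident peptides outside the fragment support endogenous capture, whereas if all three lie inside, the result stays ambiguous. Then we digest the same coupled beads after incubation in buffer without plasma, adding the recombinant construct and any tag to the search database. Similar target intensities without plasma would indicate carried-over antigen. A clear plasma-dependent increase, ideally with peptides outside the fragment, would show capture, either directly or within a complex.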